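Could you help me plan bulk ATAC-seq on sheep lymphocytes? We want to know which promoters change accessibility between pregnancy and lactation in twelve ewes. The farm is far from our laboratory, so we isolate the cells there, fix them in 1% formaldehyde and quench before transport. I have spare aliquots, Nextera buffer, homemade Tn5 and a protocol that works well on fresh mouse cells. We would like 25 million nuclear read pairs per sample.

Plan on tagmenting at 55 °C. Your fresh-cell protocol presumably uses 37 °C, which gives better transcription start site (TSS) enrichment in native nuclei. After fixation the preference flips, and the hotter reaction can improve enrichment by around 50%. The evidence is narrow and comes from human cells, so confirm it with your spares.

1. Match your enzyme's activity to commercial Tn5, after which it should perform similarly. Keep the Nextera buffer. Omni is also suitable, but potassium-containing THS buffer alters the profiles.

2. From each spare aliquot, prepare two tubes of 20,000 permeabilised nuclei, each in 6.6 µL PBS containing 0.04% BSA.

3. Mix in 10 µL 2× buffer, 2 µL water, 0.2 µL 1% digitonin, 0.2 µL 10% Tween-20 and 1 µL loaded Tn5.

4. Hold one tube at 55 °C and its partner at 37 °C for 30 minutes in thermocyclers, unshaken.

5. Add 60 µL of 10 mM Tris, pH 8.5, containing 0.067% SDS and 1.33 mg/mL proteinase K. Incubate for 15 hours at 65 °C and 1,000 rpm, then purify, amplify and sequence lightly.

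6. Using sheep annotations, divide the highest aggregate coverage near TSSs by that 2 kb away. Also measure the mitochondrial fraction, coverage of your target promoters and the fraction of nuclear reads in a pooled peak set. That last figure may stay flat even when promoters improve. Do not pick a winner by its share of sub-nucleosomal fragments.

7. If the gain holds, use 55 °C for every ewe at both stages, because temperature itself shifts apparent motif accessibility.

Expect slightly less enhancer coverage and more mitochondrial reads in return. Order at least 25 million divided by one minus your measured mitochondrial fraction, which means 50 million pairs if half are mitochondrial.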